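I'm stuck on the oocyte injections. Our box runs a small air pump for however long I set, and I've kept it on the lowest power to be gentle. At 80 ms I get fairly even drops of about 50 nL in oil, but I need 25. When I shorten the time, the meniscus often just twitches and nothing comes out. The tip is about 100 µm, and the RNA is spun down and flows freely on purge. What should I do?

Turn the power to maximum and use a much shorter pulse. Most likely, the pump on its lowest setting spends much of the 80 ms spinning up and building enough pressure to overcome surface tension at the tip. A shorter pulse never reaches that threshold, so the meniscus twitches and falls back. Full power should cross it quickly and consistently, allowing a smaller repeatable drop. Low power isn't necessarily gentler, as damage depends mostly on the tip size and injected volume.

Start in oil at about 10 ms and adjust the time in 1 to 2 ms steps until ten consecutive drops are even and the right size. You want a diameter of about 360 µm, compared with 460 µm for your present drops. Pumps differ, and 25 nL may be near the limit for this tip, so back off if shots fail or scatter rises. Reduce the power a step if you see jetting. If short pulses now fire reliably, you've found the cause.

If they still stall, the next suspect is too much air space cushioning the pulse. Use short, narrow, stiff tubing, clear any bubbles from the needle and check the holder seal with soapy water. A clog is unlikely, given the free purge.

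If you instead jump straight from nothing to oversized drops even with these small steps, the tip is letting too much through once flow starts. At 100 µm it is wide anyway, and about 20 to 30 µm is usual for Xenopus oocytes. A finer tip allows longer, more controllable pulses and leaves a smaller wound, but needs more pressure, so check that your pump can drive it. Recalibrate with each needle, and watch that the meniscus moves when you inject, since oil and cytoplasm behave differently.

If what you need is the RNA dose rather than the volume, the quickest solution is to dilute the RNA with an equal volume of nuclease-free water and keep your reliable 50 nL setting. Full-grown Xenopus oocytes routinely tolerate that, and you can give the controls the same volume. If it must be 25 nL and the pump won't cooperate, borrow a positive displacement injector such as a Nanoject.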